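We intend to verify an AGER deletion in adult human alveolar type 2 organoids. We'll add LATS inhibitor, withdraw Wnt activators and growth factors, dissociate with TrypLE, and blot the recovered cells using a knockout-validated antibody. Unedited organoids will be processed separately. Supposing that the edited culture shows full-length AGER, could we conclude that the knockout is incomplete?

You are using maximal induction before a recovery step, and such pushing can improve the headline signal while spoiling the material. Thick implant coatings, for instance, wet beautifully but can worsen scarring, probably because they are rough.

Your organoids may indeed become vacuolated and lose many cells during digestion. That would matter for yields or physiology, where I'd add the inhibitor to complete expansion medium. But neither injury nor selective loss can make full-length protein from a deleted gene. However unrepresentative the survivors are, that band means some cells retain a working copy.

So yes, your conclusion would hold. Keep the withdrawal medium, which induces the marker strongly, run the blot with the unedited control as planned, and read a full-length band as an incomplete knockout.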